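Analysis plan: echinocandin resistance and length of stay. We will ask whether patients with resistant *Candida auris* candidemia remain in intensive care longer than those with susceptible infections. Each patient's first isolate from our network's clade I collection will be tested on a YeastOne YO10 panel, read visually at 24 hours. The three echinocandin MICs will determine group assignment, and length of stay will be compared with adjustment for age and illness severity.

Grouping by caspofungin color would mislabel roughly a third of *FKS1* wild types as resistant, blurring the comparison. Their rows stay completely pink, as mutants' rows can. We will therefore read completely pink caspofungin rows at approximately 50% growth reduction relative to the drug-free control. Every isolate's anidulafungin and micafungin MICs will be read by color, with either above 0.25 mg/L flagging a possible mutant. Because transfer between laboratories is unproven, we will first check this procedure against sequenced isolates. Conflicting results will go for *FKS1* sequencing before patients are assigned.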